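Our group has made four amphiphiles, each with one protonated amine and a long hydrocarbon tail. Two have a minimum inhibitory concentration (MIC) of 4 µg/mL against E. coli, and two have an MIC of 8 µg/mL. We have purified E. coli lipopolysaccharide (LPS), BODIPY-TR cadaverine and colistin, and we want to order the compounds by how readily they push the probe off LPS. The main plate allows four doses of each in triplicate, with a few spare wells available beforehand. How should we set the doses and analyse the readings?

A displaced probe molecule reports binding only for as long as it stays bright. As a simple model, write the fluorescence gain at concentration c as proportional to D(c) × B(c), where D is the fraction displaced and B is the average brightness gained per displaced molecule.

D can grow early despite the single charge, giving a third or more of the colistin response at a quarter of the MIC. If B were constant, higher doses would simply reach a plateau. However, amphiphile and LPS probably form mixed micelles in which probe accumulates and quenches itself. B then shrinks while D has little room to grow, so their product falls. This can begin near twice the MIC and can reverse a ranking.

Mixed micelles can appear below the pure compound's critical micelle concentration and leave wells clear. They cannot appear in an LPS-free control, and colistin shows no such fall. Only the compound's own curve with LPS can establish a usable range, which leads to these steps.

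1. Use the spare wells to titrate one compound up to three or four times its MIC and find the peak. Keep LPS, probe, buffer and incubation time unchanged afterwards.
2. Start the main series at 0.5, 1, 2 and 4 µg/mL for the lower MIC, and 1, 2, 4 and 8 µg/mL for the higher.
3. Convert each reading F to 100 × (F − F0)/(Fref − F0), with F0 from LPS plus probe and Fref from that mixture with 60 µg/mL colistin.
4. Report any decline larger than replicate error as suspected quenching, and leave those points unfitted. The peak does not establish saturation.
5. Rank at equal molar concentrations on the rising limbs. Move down if a curve peaks early, or keep doubling if it remains low and rising.

The evidence for these multiples is narrow, and the mechanism has not been tested directly. The turn probably shifts with lipophilicity and the compound-to-LPS ratio, so do not assume this window for polycationic peptides or compounds with high MICs.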